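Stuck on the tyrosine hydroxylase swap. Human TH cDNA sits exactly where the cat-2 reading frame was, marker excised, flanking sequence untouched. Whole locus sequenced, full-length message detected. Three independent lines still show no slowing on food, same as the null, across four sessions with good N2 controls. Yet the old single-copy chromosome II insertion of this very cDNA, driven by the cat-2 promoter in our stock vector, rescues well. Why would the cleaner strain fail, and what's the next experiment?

The swap probably makes too little TH because it relies on the cat-2 3' UTR and has no introns. Check your stock vector's map, since most supply the unc-54 3' UTR and a synthetic intron.

- The native UTR may yield too little protein from this cDNA, in which case use the vector's.
- The intronless cDNA may express poorly, which synthetic introns should fix.
- A lost intron may have held an enhancer, though your chromosome II rescue argues against that.

Next, stain both strains and the null with an anti-TH antibody, since RT-PCR detects even traces of message. If the swap's dopamine neurons are dim, copy the vector's whole layout into the locus, including its 3' UTR and any intron, since either could be what matters. If they stain normally, confirm that dopamine restores slowing, then outcross. Should rebuilding fail, the chromosome II design is already good enough for testing variants.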